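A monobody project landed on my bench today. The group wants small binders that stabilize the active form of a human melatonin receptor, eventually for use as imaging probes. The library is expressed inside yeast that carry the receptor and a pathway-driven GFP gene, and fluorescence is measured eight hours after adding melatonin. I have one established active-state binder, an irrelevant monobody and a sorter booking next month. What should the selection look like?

The biggest decision is which tail to keep, and I cannot deduce it from the binding site. Below reporter saturation, output fold change is roughly surface receptor fold change multiplied by the fraction of signaling retained per receptor. A binder that competes with G protein may also help a poorly trafficked receptor reach the surface. Some active-state nanobodies raise agonist responses twofold to more than tenfold with no basal increase, while others suppress signaling. Collecting dim cells by default could lose my best clones.

Enhancement is known from a few related nanobodies on one mutant receptor, chaperoning rests on correlation, and the sorting scheme is untested on libraries. With monobodies, I must measure everything afresh.

1. I will express the benchmark and the irrelevant monobody in the library vector and titrate melatonin. After subtracting background, I will divide benchmark signal by control signal, separately at zero and maximal agonist.
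2. If the benchmark enhances, I will take the bright tail with melatonin, setting the cutoff where benchmark cells are most enriched over controls and relaxing it to keep twofold enhancers. If it inhibits, I will take dim cells. If it proves unusable, I will save both tails separately.
3. I will sort any bright pool again without melatonin, keeping cells at control baseline to remove constitutive activators.
4. I will retransform individual clones. An enhancer must reproducibly give about double the maximal output, adjusted for control scatter, with basal output unchanged.
5. I will measure surface receptor with and without each binder, using a small luciferase fragment on the receptor's extracellular end and its partner anchored in the periplasm. Under chaperoning, surface gains should follow signaling gains, and the irrelevant monobody should do nothing.
6. Finally, I will check specificity on an unrelated receptor and active-state preference by an agonist-affinity shift, because fluorescence establishes neither.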